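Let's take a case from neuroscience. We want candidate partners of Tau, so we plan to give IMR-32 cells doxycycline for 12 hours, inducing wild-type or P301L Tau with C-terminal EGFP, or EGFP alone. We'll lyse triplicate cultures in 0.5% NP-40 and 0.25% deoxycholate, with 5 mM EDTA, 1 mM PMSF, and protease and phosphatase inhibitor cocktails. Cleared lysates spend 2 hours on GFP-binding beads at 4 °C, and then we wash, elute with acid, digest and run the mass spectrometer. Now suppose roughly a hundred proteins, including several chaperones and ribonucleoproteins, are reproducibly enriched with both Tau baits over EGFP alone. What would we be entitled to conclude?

GFP capture works most simply with a folded, stable bait that stays attached to its tag. Tau is largely disordered and easily cleaved, so the beads could collect C-terminal fragments and free EGFP alongside the intact fusion. To overturn your reading, though, fragments would have to account for much of the specific binding. A short induction, EDTA to suppress calpains and metalloproteases, further inhibitors and two cold hours make that unlikely. Free EGFP would mainly reduce yield, since its partners also appear in your control. An anti-GFP blot of the captured material would show how much is full length.

The method also relies on co-capture reflecting association with the bait. Tau has basic regions that bind RNA, and you have no nuclease step, so some ribonucleoproteins may be bridged by RNA or may join after lysis. Chaperones may likewise recognise an abundant disordered chain. These effects could involve a fair share of the list, but they concern how proteins associate with Tau, and a candidate screen allows for indirect partners.

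You would be entitled to conclude that these hundred or so proteins co-purify, directly or indirectly, with both wild-type and P301L Tau-EGFP from IMR-32 lysates, and are reasonable candidate Tau partners. The result would not establish direct binding, association in neurons, or equal binding to the two variants, which needs a comparison normalised to bait recovery. I would next sort the ribonucleoproteins with an RNase-treated pull-down and test favourite candidates against endogenous Tau.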